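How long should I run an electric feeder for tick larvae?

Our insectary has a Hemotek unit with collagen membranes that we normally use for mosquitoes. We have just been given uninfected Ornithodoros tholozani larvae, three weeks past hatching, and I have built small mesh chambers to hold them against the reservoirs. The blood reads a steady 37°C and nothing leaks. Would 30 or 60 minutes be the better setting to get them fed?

Larvae of this species feed poorly across artificial membranes, probably owing to their tiny size, yet they can engorge while lying in blood. Either timer setting leaves the barrier in place.

Instead, drop five into a microcentrifuge tube containing 100 µL of heparinized bovine blood and keep it at 35°C overnight. Yours fall within the working age of 14–32 days. Afterwards, rinse them three times with phosphate-buffered saline, dry them, and house the swollen ones separately in ventilated tubes. Begin with a few groups and log the hours, as the optimum is still uncertain.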